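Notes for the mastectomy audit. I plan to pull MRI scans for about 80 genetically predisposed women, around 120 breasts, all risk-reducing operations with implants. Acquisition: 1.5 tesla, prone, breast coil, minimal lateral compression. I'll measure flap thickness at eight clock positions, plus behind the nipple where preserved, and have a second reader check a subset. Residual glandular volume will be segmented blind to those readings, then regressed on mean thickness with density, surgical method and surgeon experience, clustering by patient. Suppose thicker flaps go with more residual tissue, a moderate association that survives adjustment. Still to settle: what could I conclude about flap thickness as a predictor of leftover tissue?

Let's start with the gland itself. The surgeon removes most of it, and what remains lies in the flap, behind the nipple or at the margins, such as the axillary tail. Our clock positions sample the flap, and the extra reading covers the nipple, but peripheral islands can escape both. That mostly adds scatter, and adjusting for surgical method helps with the deposit that nipple preservation leaves.

Next, the implant stretches the flap, and we scan it hanging prone. Tissue changes shape while keeping its volume, so thickness on MRI isn't exactly thickness at surgery. With consistent positioning and minimal compression, we'd expect modest noise. In the image, thin sheets of gland can blur into skin and scar can pass for gland. To create our association, those errors would have to track thickness strongly across a substantial share of the volume. They may alter the slope, but are unlikely to explain it, and blind segmentation keeps the thickness readings from steering the outlines.

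Finally, we regress volume on thickness. Is that circular, since the gland sits inside the flap? A thicker flap has more room, but it could be entirely subcutaneous fat, and we segment gland separately. Dissecting deeper and leaving more gland is the very relationship we want to measure. Larger or fattier breasts could contribute to both numbers, which matters for a causal claim but doesn't undo prediction.

So we can conclude that postoperative MRI flap thickness is a moderate predictor of MRI-visible residual gland in these implant reconstructions, independent of the factors we adjusted for. We should report the slope and prediction interval, because individual breasts will vary widely. We haven't established a safe thickness, excluded microscopic tissue in thin flaps, or shown that thinner flaps would reduce cancer enough to justify more necrosis.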